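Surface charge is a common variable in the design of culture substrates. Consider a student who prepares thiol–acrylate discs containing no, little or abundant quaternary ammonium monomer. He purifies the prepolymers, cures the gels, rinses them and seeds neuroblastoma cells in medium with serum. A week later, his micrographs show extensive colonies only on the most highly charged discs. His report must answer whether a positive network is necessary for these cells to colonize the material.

Dialyze the finished gels for several days and compare them with rinsed gels before answering. Rinsing can leave a gel inhospitable even when its prepolymers were pure, probably because unbound chains or solvent remain. Strong charge conceals the defect, so an apparent advantage of an order of magnitude may vanish after cleaning.

For each formulation, dialyze discs against abundant water, renewed daily, and disinfect for one hour in 70% ethanol. Prepare rinse-only and ethanol-only discs for the same seeding. Wash all three times in sterile PBS and equilibrate in medium for one hour at 37°C. Seed beside plastic controls, then assess live density and cell shape on days 3 and 7.

Calculate cationic density divided by neutral density under each treatment, and test the charge-by-purification interaction by two-way ANOVA on biological replicates. Neutral recovery that brings the ratio toward one shows that charge is unnecessary. Confirm that soaking has preserved stiffness and swelling. Because the effect has been little explored across cells and polymers, each new system needs this comparison.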